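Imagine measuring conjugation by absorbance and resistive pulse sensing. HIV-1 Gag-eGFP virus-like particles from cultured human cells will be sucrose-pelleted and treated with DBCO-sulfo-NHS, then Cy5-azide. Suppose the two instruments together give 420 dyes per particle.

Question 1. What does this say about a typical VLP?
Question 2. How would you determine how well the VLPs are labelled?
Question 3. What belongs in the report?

Answer 1. It says little. Both instruments pool VLPs with co-purified extracellular vesicles, and in such preparations the vesicle minority receives most of the dye.

Answer 2. Score GFP particles for Cy5 by super-resolution imaging. Also label vesicles from mock-transfected cells, matched to the sample's non-GFP particle concentration from fluorescence nanoparticle tracking. Expect those vesicles to account for the signal, and only about one VLP in twenty to show dye.

Answer 3. Report 420 as the mean across all particles, and the imaged fraction as the extent of VLP labelling.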